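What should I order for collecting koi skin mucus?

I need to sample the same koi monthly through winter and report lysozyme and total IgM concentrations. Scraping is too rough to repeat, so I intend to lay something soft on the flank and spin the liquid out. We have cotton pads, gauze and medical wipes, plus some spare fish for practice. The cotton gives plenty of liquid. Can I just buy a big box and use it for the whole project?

Best answer: Test it first, for each protein. Plenty of liquid can come out while your target stays behind, presumably bound to the fibres. Sticking to one product could preserve rankings if the loss is proportional, but concentrations would still read low and weak samples might vanish.

The losses are selective. In salmon mucus, wipes tend to spare specific IgM but lose complement C5, gauze does the reverse, and cotton loses both. The evidence covers very few products and may not apply to koi, so check yours:

1. Scrape mucus once from spare fish, ideally about twenty.
2. Divide each sample into four 300 µL aliquots.
3. Put comparable amounts of cotton, gauze and wipe into separate 0.45 µm centrifugal filters. Leave a fourth empty as the essential control, and add an aliquot to each.
4. Spin at 13,000 × g for ten minutes at 4°C.
5. Assay both proteins against standards or a reference dilution curve, with each fish's aliquots on the same plate.
6. Calculate percentage recovery as 100 × absorbent concentration / control concentration.
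7. Pick a material for each protein that gives high, consistent recovery from weak and strong samples alike. Look at the percentages themselves, because a nonsignificant loss does not prove full recovery. Buy a single product only if it passes for both.

Next, confirm that your choices yield enough liquid from live fish without harming the skin. On sampling days, lay a separate 2.5 × 7 cm piece of each on untouched skin until wet, about fifteen seconds. Fix the body position for each material, since IgM can vary along the fish. Give every piece its own filter tube, keep it on ice, and spin within two hours. Never pool different materials. Label the filtrates by analyte and store them at −80°C.

Rerun the recovery test if you switch brand, species or target.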